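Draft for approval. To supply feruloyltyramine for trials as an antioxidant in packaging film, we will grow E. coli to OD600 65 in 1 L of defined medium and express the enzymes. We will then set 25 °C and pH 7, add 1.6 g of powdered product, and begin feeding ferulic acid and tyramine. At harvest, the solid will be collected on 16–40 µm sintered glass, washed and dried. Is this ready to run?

Comments. One change is needed. The draft provides ready-made particles for a precipitate to grow on, and later relies on liquid flowing freely through that precipitate. Such additions keep a solution from becoming strongly supersaturated, but they may also leave the solid finely divided and slow to drain or wash.

The powder is such an addition. At about 5% of final product, it tends to make this broth clog the filter, probably because growth is shared among many small particles, although the evidence is modest. It does not increase the titer or prevent the early respiration drop. The film trials could be left waiting for product that is stuck in a wet slurry. Revise as follows.

1. Omit the powder, and feed ferulic acid at about 5 mM/h with 10% excess tyramine.
2. Allow dissolved product to rise to 1.4–2 mM and precipitate spontaneously.
3. Expect off-gas CO2 to drop by 50–60% and recover within five hours. Harvest when a lasting drop, with accumulating substrate, appears late in the run.
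4. Vacuum-filter that day, and avoid cold storage beyond two days.
5. Wash once or twice with 30–50 mL of 2% HCl, dry, and check purity by mass and by HPLC.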